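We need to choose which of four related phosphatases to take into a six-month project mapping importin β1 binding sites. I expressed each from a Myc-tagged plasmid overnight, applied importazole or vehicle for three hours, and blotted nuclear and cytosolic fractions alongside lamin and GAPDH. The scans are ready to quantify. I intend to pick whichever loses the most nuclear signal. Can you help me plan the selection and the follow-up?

Before committing six months, establish that your favourite has an import defect. Importazole can deplete transiently expressed proteins throughout the cell, so your ranking could reward the phosphatase whose abundance falls furthest.

1. Repeat the experiment with a non-nuclear Myc-tagged protein under the same promoter, obtaining three independent replicates. Its cytosolic loss estimates the general depletion, and its nuclear signal defines background.
2. Save whole lysate from all five constructs under both treatments and blot it. Depletion does not occur in every system, and the control may not mirror each phosphatase.
3. Calculate retention as drug divided by vehicle, using Myc/lamin for nuclei and Myc/GAPDH for cytosol. Score each candidate as nuclear retention divided by cytosolic retention.
4. Shortlist those scoring reliably below one, as long as the control lacks a matching nuclear drop. Keep such candidates even if their cytosolic bands weaken, since that is compatible with blocked import. Distrust scores from nuclear bands near background.
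5. Test the shortlist for co-immunoprecipitation with importin β1. Choose a confirmed partner for mapping, then image its poorly binding mutants to see whether nuclear entry suffers.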